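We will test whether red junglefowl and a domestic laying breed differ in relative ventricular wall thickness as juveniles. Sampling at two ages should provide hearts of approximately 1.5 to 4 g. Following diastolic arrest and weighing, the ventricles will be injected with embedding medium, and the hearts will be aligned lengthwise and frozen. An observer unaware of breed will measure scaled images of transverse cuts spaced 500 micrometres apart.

Valid measurements depend chiefly on keeping the right wall intact. The fill per ventricle will be 0.0875 × M^1.05 mL for a heart of M grams, which is half the allometric stroke volume. This runs from about 0.13 mL for our smallest hearts to 0.38 mL for our largest.

A full stroke volume may seem cautious, yet it can rupture an apparently sound heart during freezing. An end-diastolic volume, about triple our fill, is larger still. Expansion of the medium against stiffening tissue is the suspected cause.

Evidence for the exact fraction is preliminary. We will check surplus hearts at both ages, lowering it if walls split and investigating leakage if cavities close, before adopting one fraction throughout.

For untorn hearts, the observer will use the final two consecutive apexward sections retaining the muscular right atrioventricular valve. Ten readings per free wall per section will be averaged and divided by 2 × √(A/π), with A denoting total section area. We will model each bird's mean by breed and age, interpreting it as a standardized index.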